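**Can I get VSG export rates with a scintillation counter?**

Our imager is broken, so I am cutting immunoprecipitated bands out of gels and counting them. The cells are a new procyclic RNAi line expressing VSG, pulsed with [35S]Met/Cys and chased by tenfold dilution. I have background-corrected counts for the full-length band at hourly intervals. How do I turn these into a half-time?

The natural move is to divide each count by the starting count and fit F(t) = exp(−kt). That works provided incorporation stopped at dilution, but in some VSG-expressing procyclic RNAi lines it runs on for up to half an hour. A counter cannot distinguish late-labeled molecules any better than an imager can. Your denominator would be too small and your half-time too long, and hourly samples could miss the rise entirely.

Before trusting the fit, count both the full-length band from cells and the shed fragment from medium at 0, 5, 10, 20 and 30 minutes. Do this with and without RNAi induction, using plain chase medium alongside medium containing cycloheximide at 10–100 µg/mL final.

If combined counts are stable in plain medium, keep your data and calculate ln(2)/k. If they grow, redo all the chases with the lowest dose that stabilizes them, present from the moment of dilution, and chill the first aliquot immediately. Check too that the inhibitor leaves the later decay rate similar, since it could affect transport.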